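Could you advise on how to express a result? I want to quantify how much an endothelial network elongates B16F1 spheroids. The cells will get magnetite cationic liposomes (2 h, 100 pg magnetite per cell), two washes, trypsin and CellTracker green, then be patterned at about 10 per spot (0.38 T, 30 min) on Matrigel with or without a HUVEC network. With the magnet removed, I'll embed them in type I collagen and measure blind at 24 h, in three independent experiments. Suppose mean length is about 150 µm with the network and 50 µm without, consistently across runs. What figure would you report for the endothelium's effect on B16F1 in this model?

The 100 pg of magnetite per cell catches my eye, since stressed cells might grow or migrate differently. But magnetite is generally well tolerated at this sort of dose, the exposure is only two hours, and both groups get identical loading, with the magnet removed before the assay. To create your difference, the particles would have to act very differently with and without endothelium, and I see no reason they would. Cells extending that far in a day are hardly incapacitated, either.

I'd report a threefold increase in spheroid length at 24 hours, from 50 to 150 µm, with the confidence interval calculated from the three experiment-level ratios.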